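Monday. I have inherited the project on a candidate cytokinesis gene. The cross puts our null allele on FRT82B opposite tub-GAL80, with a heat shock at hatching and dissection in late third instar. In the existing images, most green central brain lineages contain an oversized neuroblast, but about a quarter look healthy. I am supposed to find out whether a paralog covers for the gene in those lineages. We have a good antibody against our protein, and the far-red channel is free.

First I must genotype each clone, by staining fresh brains for our protein in far-red and having the signal called blind to phenotype. Central brain neuroblasts can heritably switch off intact tub-GAL80, so a green lineage may still be heterozygous. That could explain my entire healthy quarter, and GFP brightness cannot settle it.

I will also count clones per lobe in unshocked siblings, including empty lobes. Dividing by the induced rate estimates the false fraction. I will report verification failures and pursue the paralog only if clones lacking the protein still look healthy.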